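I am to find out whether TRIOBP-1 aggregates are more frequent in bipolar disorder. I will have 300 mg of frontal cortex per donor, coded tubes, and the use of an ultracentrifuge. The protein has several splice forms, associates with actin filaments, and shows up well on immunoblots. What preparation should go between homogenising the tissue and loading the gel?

Any pellet I make will select for being large and hard to dissolve, and this protein can meet that description just by doing its job. If I name a total after one of its sources, I overestimate that source, especially a small one. People who infer glycolysis from acidification face this: drug-treated cells register some even without sugar, probably through another acid source or an overestimated rate.

My extra source is probably TRIOBP-1 riding on filaments, and it could dwarf the aggregates. Should patients have less of it, I might announce that they have less aggregation.

So I can't rely on high salt and 0.2% sarkosyl. That pellet may mostly measure the working pool, and can drop by half while aggregates become more frequent, though the evidence is narrow.

I'll take cold 10% homogenates through 0.5% Triton, 1.6 M sucrose, 16 hours in 1 M NaCl with DNase, and two 0.5% sarkosyl washes, using 130,000 × g from the sucrose onward. On spare tissue I'll blot for actin and a known aggregate, strengthening the washes if actin lingers and easing them if the aggregate goes. The coded samples wait until both tests pass.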